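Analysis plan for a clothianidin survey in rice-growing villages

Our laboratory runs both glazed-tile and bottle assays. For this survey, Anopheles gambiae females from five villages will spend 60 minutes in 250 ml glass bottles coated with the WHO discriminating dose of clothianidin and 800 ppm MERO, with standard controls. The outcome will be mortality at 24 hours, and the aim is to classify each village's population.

We will apply the standard WHO thresholds at the standard dose. Clothianidin with MERO loses potency against Anopheles when a bottle dose is transferred by area to glazed tiles, but these exposures take place in bottles, under the conditions for which the dose was set. After the usual handling of control mortality, we will report a village as susceptible at 98% mortality or more, as possibly resistant from 90% to below 98%, and as resistant below 90%.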